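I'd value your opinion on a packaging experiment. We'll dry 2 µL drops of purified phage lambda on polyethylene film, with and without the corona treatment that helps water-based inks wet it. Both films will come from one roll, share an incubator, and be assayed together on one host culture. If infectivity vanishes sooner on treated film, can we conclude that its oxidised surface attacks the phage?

Variation between host cultures often troubles plaque counts, but you are using only one. Notice, though, that your treatment also changes how widely the sample is distributed. Thinning a deposit over more surface can shorten its infectious life without any chemical attack. Your treated film will carry the thinner deposit, so oxidation could get credit for damage that comes from spreading. This happens on glass, and on polyethylene it needs checking.

You could not draw that conclusion until you had compared equal infectious units per wetted area. Take scaled photographs of drops on both films, and make each concentration equal to your target density times the footprint, divided by 2 µL. Include a tenfold lower density, and report the unequal doses and drying times. Pursue the chemical explanation if treated film still reaches the detection limit first at matched density.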